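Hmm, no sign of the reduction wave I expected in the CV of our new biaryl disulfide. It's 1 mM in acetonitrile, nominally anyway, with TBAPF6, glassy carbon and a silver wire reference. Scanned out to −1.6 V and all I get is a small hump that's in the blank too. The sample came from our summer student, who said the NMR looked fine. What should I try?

Scan further negative first. Aryl disulfides reduce sluggishly on glassy carbon and a silver wire can be offset by hundreds of millivolts, so −1.6 V may fall short. Polish the electrode, sparge with argon and go to about −2.5 V at 100 mV/s, looking for a broad, irreversible peak. The shared hump is probably residual oxygen.

Then add 1 mM ferrocene to calibrate the potential and check the cell. Your wave should be at least comparable in size.

If only ferrocene appears, check that the sample really dissolved, trying DMF if necessary, and get a mass spectrum and the original NMR. The thiol or protected precursor can look very similar in the aromatic region, so look for SH or SMe signals. If it was made from a 2,2′-bis(methylthio)biaryl with hot thiolate, it may have lost a sulfur to give the dibenzothiophene, which lacks both signals too but is 32 mass units lighter than the disulfide. Diphenyl disulfide makes a handy positive control.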